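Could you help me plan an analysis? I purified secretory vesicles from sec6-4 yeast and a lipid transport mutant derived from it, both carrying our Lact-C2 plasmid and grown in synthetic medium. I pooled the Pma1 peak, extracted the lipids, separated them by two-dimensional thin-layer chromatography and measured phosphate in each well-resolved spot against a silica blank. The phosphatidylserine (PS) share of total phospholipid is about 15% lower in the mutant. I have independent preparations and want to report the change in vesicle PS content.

You can compare the strains directly.

With these strains and this medium, I would be concerned if your numbers came from Lact-C2 fluorescence. Vesicles lacking PS can still give a large probe signal after growth in synthetic medium, so a small drop can conceal a large loss. In that assay, you first subtract the signal of cho1Δ vesicles, grown in the same medium, from both strains.

You measured phosphate in separated lipids, however. Probe fluorescence contributes nothing to that reading, so the usual analysis applies.

1. For each sample, divide the blank-corrected phosphate in the PS spot by the sum for all phospholipid spots.
2. Divide each mutant value by that of the parent prepared alongside it.
3. Report the mean ratio with a confidence interval, treating independent preparations as the replicates.
4. If the interval supports a decrease, describe it as a reduction of about 15% in the PS share of vesicle phospholipid.

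Call this total vesicle PS, because extraction combines both leaflets and cannot show how much faced the cytosol.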